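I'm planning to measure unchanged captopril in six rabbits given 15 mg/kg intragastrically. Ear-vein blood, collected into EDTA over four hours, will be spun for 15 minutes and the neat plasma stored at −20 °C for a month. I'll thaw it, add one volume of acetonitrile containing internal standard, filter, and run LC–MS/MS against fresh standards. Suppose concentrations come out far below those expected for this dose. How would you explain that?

I start with captopril's free thiol. In plasma it readily oxidizes to captopril disulfide and forms mixed disulfides with cysteine, glutathione and albumin. The small disulfides have different masses and will be missed by the parent transition, while the albumin adduct leaves with the protein pellet. EDTA slows metal-catalysed oxidation but does not stop thiol–disulfide exchange.

Is that enough to explain a large shortfall? Losses occur over minutes to hours in unprotected plasma, so they begin during collection and the 15-minute spin. A month at −20 °C and thawing give further opportunity, and losing most of the parent is plausible. The internal standard arrives too late to track that loss, and fresh standards have never undergone it.

I also consider poor absorption and ion suppression. Food in a rabbit's stomach could reduce or delay absorption, and a simple acetonitrile extract could suppress the signal. However, a suitable internal standard and plasma-based calibration largely handle suppression, and I couldn't infer poor absorption from samples so vulnerable to decay.

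My likeliest explanation is that captopril was converted to disulfides after collection, so the results understate the rabbits' exposure. I would collect into chilled EDTA tubes containing a thiol-trapping reagent such as N-ethylmaleimide or p-bromophenacyl bromide, separate promptly, store at −80 °C and measure the adduct against identically treated standards. Spiking blank blood with and without the reagent, then taking both through the full handling and storage, would confirm the loss. Reducing already stored plasma with dithiothreitol or TCEP before precipitation could recover total captopril, but that includes disulfides formed in the animal and cannot reconstruct the original unchanged concentration.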